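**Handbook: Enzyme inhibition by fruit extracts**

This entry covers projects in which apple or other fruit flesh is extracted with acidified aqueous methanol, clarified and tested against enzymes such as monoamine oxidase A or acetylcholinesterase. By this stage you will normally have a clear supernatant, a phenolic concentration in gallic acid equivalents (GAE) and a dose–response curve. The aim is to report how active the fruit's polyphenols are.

1. **Look for protein.** Run extract representing 20–35 mg of flesh on reducing 15% SDS-PAGE. Methanol and centrifugation can leave apple thaumatin-like protein in solution, giving a Coomassie band close to 33 kDa.

2. **Separate it before assigning activity.** This matters most, because the protein fraction inhibits both enzymes, so crude GAE values can flatter polyphenols. On non-denaturing Superdex 75, take the protein at about 0.6 column volumes.

3. **Collect beyond 1.3 volumes.** Polyphenols cling to the resin. Finish a 120 mL column with 1 mL of 1 M NaOH, and neutralise that pool at once to protect the phenolics.

4. **Repeat the gel and Folin assay on the pools.** This confirms protein removal and accounts for dilution and losses.

5. **Assay crude extract and all fractions against matched blanks.** Activities may not add, so calculation cannot replace measurement. Use protein units for protein and GAE for polyphenols.

6. **Check each new fruit or solvent.** This guidance rests on one apple cultivar in vitro. Separation is optional when you claim only whole-extract activity.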